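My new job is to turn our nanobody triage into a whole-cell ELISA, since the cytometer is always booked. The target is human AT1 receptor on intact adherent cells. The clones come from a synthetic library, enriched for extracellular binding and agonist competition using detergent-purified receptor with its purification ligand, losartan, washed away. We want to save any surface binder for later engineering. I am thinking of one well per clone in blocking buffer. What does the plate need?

One well will miss binders. Some nanobodies from this sort of campaign attach to the outside of the receptor only with the right antagonist bound, and reading absorbance does nothing to change that.

So I need five conditions per clone: buffer alone, losartan, two more antagonists and angiotensin II. It has to be real losartan, as even a close analog can fail. The two extra antagonists earn their space because a clone can require a compound it was never selected with.

I will give cells 50 µL of 10 µM ligand for half an hour at 4 °C, then add 50 µL of nanobody for an hour at 250 nM final. My washes and detection antibody solution will contain 5 µM ligand. I cannot gate an ELISA, so I will check receptor expression in parallel wells and match every condition with receptor-negative cells.

A known binder goes on each plate. Any clone with receptor-specific signal gets saved and titrated with and without ligand, while the blanks stay in the freezer with no face assigned.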